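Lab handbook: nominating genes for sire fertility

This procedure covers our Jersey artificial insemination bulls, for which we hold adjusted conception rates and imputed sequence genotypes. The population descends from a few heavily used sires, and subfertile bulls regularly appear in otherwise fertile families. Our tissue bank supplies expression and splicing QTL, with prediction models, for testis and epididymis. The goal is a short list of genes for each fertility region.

The usual practice is to give S-PrediXcan and colocalization only additive GWAS results, to match the dosage-based models. This weakens any locus that harms only homozygotes. A fully recessive allele at frequency q retains about 2q/(1+q) of its chi-square signal, which is under a fifth at q = 0.1.

1. Run three mixed-model scans with a genomic relationship matrix, coding reference homozygote, heterozygote and alternate homozygote as 0/1/2, 1/0/0 and 0/0/1. Either allele could be the recessive one. Require minor allele and tested homozygote frequencies above 0.5%, because tiny classes give unstable estimates.
2. Merge the recessive scans by taking the smaller P value at each variant. Change the sign of 1/0/0 effects so that all describe the alternate allele.
3. **Where recessive peaks exceed additive ones, supply the unthresholded recessive statistics to both S-PrediXcan and colocalization.** This step matters most. It works because a haplotype can affect RNA additively and fertility recessively. Loci with a better additive fit keep their additive results.
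4. Test splicing as well as expression, since splicing can change without altering abundance. S-PrediXcan computes Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight, z the GWAS z-score and σ a standard deviation. Recessive evidence enters through z, whereas linear regression on predicted expression stays additive. Use separate Bonferroni thresholds for genes and intron clusters.
5. Apply coloc.abf within ±5 Mb of peaks with P < 5×10⁻⁸, because linkage disequilibrium extends far in cattle. Accept significant genes only when PP.H4 exceeds 0.8.
6. Condition on the best colocalized variant, which should erase the peak. Plot fertility and the molecular phenotype by genotype to verify inheritance and direction.
7. Examine inflation away from peaks. Choosing the better coding overstates significance, dosage correlations are only approximate here, and null calibration has not been established. Report a region as unresolved if several genes pass.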